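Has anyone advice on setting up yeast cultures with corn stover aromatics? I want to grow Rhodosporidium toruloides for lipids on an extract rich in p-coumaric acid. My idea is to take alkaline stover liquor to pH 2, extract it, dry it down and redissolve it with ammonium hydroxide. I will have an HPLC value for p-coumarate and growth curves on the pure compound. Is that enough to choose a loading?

Every acid in an extract consumes base, whether or not your HPLC method reports it. Your p-coumarate value therefore cannot tell you how much ammonium you will add.

Poplar oil prepared this way can carry about four ammonium ions per p-hydroxybenzoic acid, and concentrated feeds can convert poorly in one Novosphingobium strain. The evidence is slim, and ammonium and co-extracted organics are both suspects. For stover and yeast, treat this as a risk and measure your own ratio and tolerance.

Log the ammonia used and divide by moles of assayed substrate. Also calculate total ammonium per litre of culture, counting medium and pH adjustments. Run a dilution series. If you need to explain poor performance, compare extract, pure compound, and pure compound plus matched ammonium salt in buffered cultures at a tolerated substrate level. Matching failures with extract and salt call for less ammonium, while failure with extract alone points to organics.

Extraction at pH 5.5 followed by back-extraction into water brings poplar's ratio near one, though improved conversion at equal strength is unestablished. Use dilution if it gives enough lipid, and otherwise try that workup after confirming p-coumarate recovery on a small portion.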